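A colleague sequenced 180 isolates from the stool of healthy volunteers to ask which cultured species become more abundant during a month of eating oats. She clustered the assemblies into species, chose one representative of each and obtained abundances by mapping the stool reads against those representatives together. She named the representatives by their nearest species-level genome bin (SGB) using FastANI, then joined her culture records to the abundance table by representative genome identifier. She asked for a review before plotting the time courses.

Her join is sound, and she can go ahead.

Nearest-reference labels cause trouble when the abundance table comes from a marker-based profiler such as MetaPhlAn. Marker detection can place an organism in a different SGB from the one favoured by whole-genome similarity, sometimes for every isolate in a bin. In that setting, one profiles simulated reads from genomes in each bin and adopts the profiler's label where it consistently differs.

Here, however, the stool reads were mapped to her own genomes. Each row already belongs to a known assembly, and no profiler has assigned a competing identity. Changing an SGB name would alter the caption of a plot while leaving its values untouched. Profiling simulated reads would add nothing to this join.

She can finish in the ordinary way:

1. Confirm that each isolate belongs to exactly one species cluster, and that each cluster's representative appears in the mapping reference.

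2. Keep the representative genome identifier as the joining key, and check that the merge has neither dropped nor duplicated any culture records.

3. Retain the FastANI names as annotations, recording the database release, nucleotide identity and aligned fraction. A representative with no acceptable match can stay in the analysis under its own identifier, because its abundance was measured directly.

4. Count each cluster once per sample. Several isolates sharing a representative share one measurement, so adding their values would inflate that species.

5. Check that abundances account for sequencing depth and that the same mapping filters were applied throughout.

6. Plot each species over time within each volunteer, and compare the end of the month with that person's baseline.

Her report should describe these as abundances of the cultured species, since mapping to one representative does not track individual strains. No relabelling is needed.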